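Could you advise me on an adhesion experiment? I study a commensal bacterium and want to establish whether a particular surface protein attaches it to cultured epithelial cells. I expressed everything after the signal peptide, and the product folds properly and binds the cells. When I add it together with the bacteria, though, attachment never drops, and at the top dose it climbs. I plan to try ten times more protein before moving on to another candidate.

Your construct probably still contains the region that holds it on the bacterial surface, since removing a signal peptide need not abolish that binding. It could therefore be linking extra bacteria to the cells. Such links can outweigh competition enough to multiply adhesion tenfold, and a larger dose may only create more.

First, stain intact bacteria with the tagged protein and compare them with an antibody-only sample by flow cytometry. If they are positive, use a structure prediction to pick out the ligand-binding domain and express it separately. Move its boundaries until host binding is retained and bacterial binding is at background. Everything else depends on that result.

Next, repeat the one-hour assay with three arms: the fragment, your present protein and an unrelated protein. Begin at 0.1–10 µg/ml, going higher if the fragment has not saturated the cells. Express bacteria per cell as a ratio to the unrelated-protein arm.

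A ratio below one for the fragment and above one for your present protein supports bridging and a role in attachment. The rise alone does not show that the bacteria use their native copy. If a saturating fragment changes nothing, other adhesins may suffice, so test another cell line.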